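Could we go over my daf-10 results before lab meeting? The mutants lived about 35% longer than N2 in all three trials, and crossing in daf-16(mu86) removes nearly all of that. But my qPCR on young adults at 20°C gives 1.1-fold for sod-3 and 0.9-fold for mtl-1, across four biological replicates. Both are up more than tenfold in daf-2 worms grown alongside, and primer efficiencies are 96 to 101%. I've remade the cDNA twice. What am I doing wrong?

Probably nothing. Flat sod-3 and mtl-1 are expected in young adult daf-10 worms, whose DAF-16-like signature is mainly a fall in DAF-16-repressed genes, for unknown reasons. Your daf-2 control shows that the assay works, so I'd stop remaking cDNA.

First run the repressed targets dod-24, dod-17, C32H11.4 and ZK6.11 on your existing cDNA, looking for a consistent drop of twofold or more, though alleles may differ. Add sodh-1 as a less certain induced candidate, scoring the two directions separately.

Then establish the cause, since several also respond to DAF-12 and pathogens. On identical bacteria, test daf-10's effect in wild-type, daf-16 null and daf-12 null backgrounds. Call a change DAF-16-dependent only if it shrinks without daf-16, with a significant interaction in a two-way ANOVA on ΔCt.

If the panel is flat, consider two other explanations.

1. Activation may come later or in only a few tissues. Compare daf-10 and N2 on adult days 1, 3 and 5, keeping progeny out of the samples, and image sod-3::GFP or tagged DAF-16 in the mutant. Score DAF-16 within a few minutes of mounting, since that stress itself drives it into nuclei.

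2. Basal DAF-16 activity may be required while another pathway drives the extension. Compare the double with daf-16(mu86) alone, since that allele shortens lifespan and comparison with N2 could hide a remaining benefit.

If everything stays flat, move to RNA-seq on N2, daf-10, daf-16 and the double.

For lab meeting, I'd say that daf-10 longevity is reproducible and largely requires daf-16, without detectable induction of sod-3 or mtl-1 in whole young adults, and that repressed targets are next.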